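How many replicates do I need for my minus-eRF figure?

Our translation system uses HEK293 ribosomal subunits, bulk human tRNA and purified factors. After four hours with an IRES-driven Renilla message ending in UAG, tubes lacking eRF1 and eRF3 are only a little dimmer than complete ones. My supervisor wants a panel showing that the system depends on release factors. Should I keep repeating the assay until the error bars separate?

Make that panel a Western blot. More replicates would sharpen a measurement that can miss most of the effect. With no release factors competing for the UAG, a mismatched aminoacyl-tRNA probably decodes it sooner or later. The ribosome moves on, and the lengthened luciferase may still give light.

1. Put a tag on the N terminus. Find the next in-frame stop and the end of your transcript, and allow 0.11 kDa per added codon. A stop 40 codons downstream would add about 4.4 kDa, which your gel must resolve.

2. Use part of each tube for luminescence and part for the blot. Add a tube without eEF2 to see what failed synthesis looks like.

3. Plan a linear activity plot with two tall bars. If their gap matters, get a pilot standard deviation and run about 16 × (SD / difference)² independent reactions per condition, for 80% power at 5% significance.

4. Search the entire dropout lane for higher bands. This is your key result. Some normally sized protein may remain, and product divided among several bands can look like poor yield. Scale up if it is faint, and remove any abundant tagged elongation factor that distorts the lane.

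5. Digest an aliquot with RNase A. A surviving shift points to a longer polypeptide, while a vanishing one indicates peptidyl-tRNA. To look for the latter, use a neutral-pH gel and a known stalling construct.

6. Test for carryover by blotting one reaction's worth of each cell-derived component for both factors, beside standards down to about 2% of the working dose.

7. Repeat with another protein. Before calling any event factor-independent, show that an ordinary stop gives shifted products in that mixture.

Other labs report mixed outcomes, and readthrough is inferred from gel behavior at 6 mM total magnesium, which may encourage miscoding. Check one pair of reactions before planning the whole figure.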